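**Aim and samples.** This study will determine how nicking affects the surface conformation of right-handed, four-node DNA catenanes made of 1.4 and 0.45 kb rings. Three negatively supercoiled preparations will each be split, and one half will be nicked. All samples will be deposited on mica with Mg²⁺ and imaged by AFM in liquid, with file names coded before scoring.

**Hypothesis and analysis.** Although supercoiling compacts DNA in solution, this surface should remove most plectonemic crossings. We will check that using supercoiled and nicked unlinked plasmids. If it holds, we predict more clustering after nicking, because right-handed linking induces a positive loop that negative supercoiling suppresses. We will classify shapes by crossing regions and branches, then compare clustered fractions within each preparation before excluding untraceable molecules. Open molecules will not be presumed relaxed. Because prior evidence covers a single geometry, the comparison will be two-sided.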